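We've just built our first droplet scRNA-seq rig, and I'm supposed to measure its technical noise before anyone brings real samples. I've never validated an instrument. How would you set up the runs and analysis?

Run identical RNA in every droplet, so that any variation is technical. First check that droplet diameter varies by under about 5%, then encapsulate purified total RNA at roughly 10 pg per droplet. Plot each gene's CV² against mean UMI count on log axes. After accounting for barcode totals, genes should follow the Poisson line, CV² = 1/mean, without any fitting. Any remaining plateau is your noise floor. Adding ERCCs lets you estimate capture efficiency, but exclude them from the totals and noise estimate, as they can be much noisier than endogenous genes. This varies between setups, so plot them separately to check yours.

Next, run equal numbers of human HEK293T and mouse 3T3 cells, collecting about 1,000 at 50,000 reads each. Plot human against mouse UMIs per barcode. Doubling the mixed fraction estimates doublets (aim below 5%), while wrong species counts in singlets reveal ambient RNA.

Repeat on three days, compare at equal depth, and freeze RNA aliquots for testing new bead lots.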